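A test that needs two things to happen stays silent when only one does. Immunologists who seek tumour-killing T cells by watching for multiplication lose some capable killers. Those cells destroy their targets without measurably dividing, possibly because the tumour gives too little extra stimulation.

Plant biologists can similarly mistake vanished fluorescent spots for a protein's departure from membranes. When cellular recycling stalls, the protein can stay attached, perhaps too dispersed to shine above background. Both tests ask for more than the investigator meant to.

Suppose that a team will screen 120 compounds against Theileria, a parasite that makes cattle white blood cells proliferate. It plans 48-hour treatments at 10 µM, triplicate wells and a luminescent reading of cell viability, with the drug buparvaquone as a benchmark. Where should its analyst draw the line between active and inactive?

Before drawing lines, notice that the number being analysed is one step removed from the goal, so successes that stop short of that step resemble failures. Losing parasites is like killing or membrane attachment, while host decline is like division or a bright spot. Active compounds could sit squarely among the untreated controls, beyond the reach of any threshold.

Indeed, a compound can deplete Theileria about as well as buparvaquone while its host grows normally for days, possibly because a reduced load is sufficient. The analyst needs parasite counts before labelling anything inactive. Stain host and parasite nuclei for every compound, scoring at least 50 cells per condition in three experiments. Draw the line on parasite nuclei per cell, say three standard deviations below solvent controls, and use falling host numbers to flag hits for toxicity testing on uninfected cells.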